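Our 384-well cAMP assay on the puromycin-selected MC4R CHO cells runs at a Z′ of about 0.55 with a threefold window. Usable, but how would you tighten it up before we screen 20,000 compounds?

A Z′ of 0.55 is screenable if it holds across plates and days. With a threefold window, I'd work on dispensing and cell consistency first, since cutting control CVs from about 7.5% to 5% would give you 0.7.

1. Freeze one large batch of assay-ready cells for the whole screen. Strain out clumps, keep them gently mixed, and check dispenser precision with dye.

2. Titrate 500 to 5,000 cells per well against an α-MSH curve. Keep both controls on the steep part of the cAMP standard curve, because saturating the detection compresses your window.

3. Compare 0.1, 0.25 and 0.5 mM IBMX at 30 and 60 minutes. MC4R is constitutively active, so less IBMX may help by lowering basal cAMP.

4. Include 0.1% BSA to limit peptide loss and about 1 mM calcium to support agonist binding. Match DMSO throughout, ideally at 0.5% or less.

5. Equilibrate everything to room temperature, then spin and seal the plates to limit edge effects.

If the window stays narrow and the cells are a pool, screen clones for fold response.

Before committing, run uniformity plates on three days and a duplicate pilot of about 1,000 compounds, with 16 high and 16 low controls per plate. For an antagonist screen, calculate Z′ at the agonist EC80 you will actually use.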